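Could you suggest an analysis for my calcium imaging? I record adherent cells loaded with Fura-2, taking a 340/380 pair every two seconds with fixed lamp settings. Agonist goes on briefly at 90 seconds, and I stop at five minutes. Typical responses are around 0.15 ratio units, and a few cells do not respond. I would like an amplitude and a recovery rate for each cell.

Your responses are small, and you follow them for 210 seconds. Over that interval, a drift of just 0.0003 ratio units per second would amount to about 40% of a peak. Ratioing does not rule this out, because the two wavelengths can fade at different speeds.

1. Align the images, subtract background and average the ratio over the area covered by cells.
2. Fit D(t) = a·exp(−bt) to the first 90 seconds, permitting a rise or a fall. This stretch must be free of spontaneous transients. Resist adding the last frames, as recovery may be unfinished at five minutes.
3. Continue the curve to the end and calculate Rc(t) = R(t)·D(0)/D(t) for every cell.
4. Average each cell's corrected pre-agonist values, discarding those beyond two standard deviations, and subtract that average.
5. Take the amplitude A at peak time tp and fit A·exp[−(t − tp)/τ]. Report 1/τ as the rate constant and A/τ as the initial recovery rate.

Your nonresponders provide the check: once corrected, they should be level throughout.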